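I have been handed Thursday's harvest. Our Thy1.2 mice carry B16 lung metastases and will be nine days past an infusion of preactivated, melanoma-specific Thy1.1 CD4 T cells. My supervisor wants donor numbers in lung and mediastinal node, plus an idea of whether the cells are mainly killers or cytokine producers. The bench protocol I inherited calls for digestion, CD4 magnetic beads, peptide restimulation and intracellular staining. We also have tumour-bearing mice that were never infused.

What has to be true for those beads to work? Every donor must still display CD4, and by day nine a large share in the lung may not. I would preferentially throw away granzyme-rich killers and keep the better cytokine co-producers, biasing the very question I was asked. No later analysis could recover them, so the beads are out.

The same logic applies at the cytometer. I will go from live singlets straight to Thy1.1, using the uninfused mice to draw the boundary, and count everything inside. CD4 comes afterwards, as a way to subdivide donors. Since peptide can push CD4 down, I need an unstimulated aliquot for the subset proportions. Lung and node each need their own measurement, as I expect more negatives in lung.

My table will show numbers, granzymes A and B, and IFN-γ/TNF-α co-production for all donors and each subset. I will add TCRβ and other-lineage markers to check identity.

I should also find the input purity record. Without stringently sorted input, I cannot distinguish conversion from outgrowth.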